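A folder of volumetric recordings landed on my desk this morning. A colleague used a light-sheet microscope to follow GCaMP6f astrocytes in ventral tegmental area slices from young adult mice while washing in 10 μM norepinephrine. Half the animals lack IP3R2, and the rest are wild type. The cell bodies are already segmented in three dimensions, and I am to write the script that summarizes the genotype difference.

Normally I would count activated cells, but that treats weak and strong responses alike. In this region, most knockout somata may still cross threshold, holding a plateau roughly one third as tall as wild-type oscillations. Support is sparse, and labs disagree over whether even wild types respond, so I will confirm that ours do before reading anything into the knockouts. My script will then compute (F − F0)/F0 from a fixed pre-drug baseline, compare maximum and area over the first response minute, and plot traces so I can check their shapes.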